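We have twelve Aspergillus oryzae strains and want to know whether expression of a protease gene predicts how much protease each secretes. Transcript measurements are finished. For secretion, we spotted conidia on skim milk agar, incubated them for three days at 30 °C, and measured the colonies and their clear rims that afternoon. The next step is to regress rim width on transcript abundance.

Consider first how a rim arises. Enzyme clears a disc of diameter H, while mycelium covers a disc of diameter C. The visible width is therefore (H − C)/2, or zero once growth overtakes clearing. Each extra millimetre of radial growth hides a millimetre of halo, so your regression could reflect spreading speed.

Reading sooner reduces C, but also reduces H, because little enzyme has accumulated. You need C fixed while H increases. Cold achieves this by essentially stopping the fungus while secreted protease slowly keeps diffusing and digesting.

The procedure follows. Spot about 1,000 conidia on replicate plates of identical medium and depth. Grow for 3 days at 30 °C, mark the edges, then hold for 7 days at 4 °C, protected from drying. Record C and H on day 10, and use those widths in the regression.

The argument requires stationary colonies, so check the marks on pilot plates. These timings are not optimized, and small differences may be unresolved. Since width also depends on enzyme mobility and cold activity, confirm any relationship with supernatant assays.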